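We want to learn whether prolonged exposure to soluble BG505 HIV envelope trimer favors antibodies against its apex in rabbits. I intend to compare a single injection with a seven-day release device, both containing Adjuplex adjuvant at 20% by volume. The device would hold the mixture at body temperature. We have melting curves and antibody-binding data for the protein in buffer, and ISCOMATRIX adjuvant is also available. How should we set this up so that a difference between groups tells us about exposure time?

First secure a formulation that still displays the apex on day 7. BG505 in 20% Adjuplex at 37°C loses detectable apex and receptor-site binding within three days, despite lasting a week in warm saline. Melting curves miss this. Whether it weakens immunization remains unsettled, but your groups could differ in antigen quality as well as timing.

1. Cross-link part of your stock at 0.5 mg/mL with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5. Remove open forms on an F105 antibody column, then repurify by size exclusion. This keeps BG505 stable for a week at 37°C in either adjuvant, whereas switching to ISCOMATRIX alone saves about half the binding.
2. Compare apex binding before and after treatment. Cross-linking can reduce it, and your question depends on that site.
3. Hold treated and untreated protein at 37°C in buffer and in each candidate formulation. Sample just after mixing and on days 1, 3 and 7.
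4. Run native gels. Measure PGT145 for the apex, VRC01 for the receptor site and F105 for open forms by biolayer interferometry, because coating trimers directly onto plates opens them.
5. For PGT145 and VRC01, calculate retention as 100 × response / that preparation's adjuvant-free starting response, within the linear range. Never divide one antibody's signal by the other's, since that conceals a shared decline. Report F105 directly, remembering that it can stay absent while trimer vanishes.
6. If binding falls immediately but the gel is unchanged, dilute the buffer and adjuvant samples equally and retest for assay interference.

Choose the formulation that keeps both its trimer band and enough apex binding through day 7, and give that same preparation to both rabbit groups.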